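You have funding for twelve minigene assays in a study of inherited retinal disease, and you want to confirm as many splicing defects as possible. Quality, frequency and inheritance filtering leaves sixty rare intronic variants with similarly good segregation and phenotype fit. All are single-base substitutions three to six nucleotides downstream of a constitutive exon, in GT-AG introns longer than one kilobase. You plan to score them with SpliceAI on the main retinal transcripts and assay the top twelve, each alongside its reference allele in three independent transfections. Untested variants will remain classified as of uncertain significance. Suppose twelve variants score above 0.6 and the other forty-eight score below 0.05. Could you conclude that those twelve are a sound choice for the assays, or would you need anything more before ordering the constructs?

Positions three to six of an intron lie within the donor splice site, where the sequence helps U1 and later U6 RNA recognize the boundary. Substitutions there can be harmless or severely disruptive, and SpliceAI is well suited to telling them apart. Its weaknesses with deep intronic variants and unusual splice sites hardly apply to these GT-AG donors. Constitutive exons also leave little reason to worry about retina-specific regulation that the model or the transfected cells would miss.

Could a high score mean that splicing improves? The score counts gains as well as losses, and a substitution can strengthen a donor. However, a gain above 0.6 at the normal site requires a reference probability below 0.4, which would be unusual for a constitutive exon. A nearby cryptic donor might take over from a weakened one and preserve exon inclusion, but that would shift the junction and still give an abnormal product. Neither possibility is likely to cost me many confirmations.

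Minigenes usually shorten long introns, which can change how readily an exon is recognized. That limitation would apply to any twelve I chose, and the paired reference alleles will expose constructs that splice badly regardless of the variant. Three independent transfections should be enough to establish substantial differences.

The ranking itself leaves no close calls. Twelve candidates exceed 0.6, the rest fall below 0.05, and the genetic evidence is similar throughout. A few low scorers may have real defects, but testing one would mean giving up a much likelier confirmation. That trade would make sense if I were measuring the predictor's accuracy, whereas my aim is to confirm as many defects as possible. Because untested variants remain of uncertain significance, I am not wrongly clearing any of them.

I expect most of the twelve to alter splicing, though not necessarily all, and I am confident that they are the best choice on this evidence. I need nothing further and would order the constructs.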